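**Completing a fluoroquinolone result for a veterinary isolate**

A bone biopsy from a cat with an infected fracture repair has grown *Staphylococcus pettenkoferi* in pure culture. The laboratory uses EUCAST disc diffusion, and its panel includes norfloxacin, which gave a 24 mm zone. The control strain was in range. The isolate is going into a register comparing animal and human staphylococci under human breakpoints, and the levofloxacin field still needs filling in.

**Action:** Leave the field pending and measure the levofloxacin minimum inhibitory concentration (MIC).

**Reason:** A norfloxacin zone of at least 17 mm normally permits "susceptible, increased exposure" (I). However, *S. pettenkoferi* typically gives about 36 mm, so it can lose more than 10 mm through resistance and still pass. Resistant isolates can give 22–25 mm. An acceptable control cannot show whether a cutoff suits the species.

**Interpretation under EUCAST version 15:**

- If the MIC exceeds 1 mg/L, enter resistant. Confirm the disagreement with the disc by a second method, such as a gradient strip after broth microdilution.
- If it is above 0.001 and up to 1 mg/L, enter I. A reduced zone alone does not prove resistance.
- If no MIC is obtainable, enter "not determined" with the reason.

**Prevention:** Refer this species for an MIC whenever a passing zone is under roughly 30 mm. That trigger is unvalidated and rests on few isolates, so check it by plotting your own zones against MICs, using one *S. pettenkoferi* isolate per animal.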